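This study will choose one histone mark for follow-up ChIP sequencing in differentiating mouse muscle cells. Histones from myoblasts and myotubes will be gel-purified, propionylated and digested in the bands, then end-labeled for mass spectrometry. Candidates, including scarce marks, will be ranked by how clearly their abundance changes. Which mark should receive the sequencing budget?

The ranking depends on measurable labeled peaks. Standard in-solution labeling with phenyl isocyanate (1%, 60 minutes) misses an appreciable share of gel-extracted histone peptides, so a scarce candidate could become too faint to rank. A stronger, longer reaction improves labeling without guaranteeing completion, and the search will therefore treat the label as variable.

Working in a fume hood, we will combine 10 µl of peptides at pH 8.5 with 3 µl of fresh 5% reagent in acetonitrile. All samples will react for 90 minutes at 37 °C, and we will select the mark from those data.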